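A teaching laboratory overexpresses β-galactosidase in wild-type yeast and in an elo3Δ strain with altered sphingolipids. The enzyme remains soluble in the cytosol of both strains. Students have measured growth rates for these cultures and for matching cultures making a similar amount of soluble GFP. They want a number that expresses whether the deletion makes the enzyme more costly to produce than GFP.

Model growth as baseline rate multiplied by a strain factor, a construct factor and their interaction. Dividing mutant growth by wild-type growth for one construct gives R, cancelling the baseline and construct factors.

Plasma membrane cargo would contribute another factor, because sphingolipid defects can make even anchored GFP punctate and toxic. Cancelling that would require an anchored reference. This enzyme is cytosolic, so that factor is absent and soluble GFP suffices.

Calculate R(enzyme)/R(GFP), which cancels the strain factor. Values reproducibly below one mean that the deletion raises the enzyme's relative cost.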